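Can a safety margin cost you the product? Analysts catch transfer RNA on beads and digest it there, in a tiny volume, for mass spectrometry. Once there are enough beads to hold the capture probe, adding more can sharply reduce the signal, possibly by hindering digestion or trapping what is released.

Builders of DNA origami cool mixtures of strands for days to ensure that they fold into shape. Folding can be over within hours, however, and the remaining warmth mostly yields clumps, probably because completed objects stick together. In both cases, the surplus does harm after the useful work is done.

**Exercise**

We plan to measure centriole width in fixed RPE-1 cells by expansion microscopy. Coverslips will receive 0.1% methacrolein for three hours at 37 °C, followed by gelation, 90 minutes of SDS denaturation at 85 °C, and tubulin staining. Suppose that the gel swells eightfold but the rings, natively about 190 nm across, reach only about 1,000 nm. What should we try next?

**Solution**

One preparative reaction has been given hours, with no shorter time for comparison. Reactions continue after they have served their purpose, and their unwanted effects can then outgrow the benefit. Here the extra anchoring corresponds to the spare beads and the extra days of warmth, although the chemistry is unrelated. It probably overfixes the dense centriole, which then lags behind the swelling gel. Dividing by eight would give a falsely narrow 125 nm.

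Shorten the anchoring first. Methacrolein under these conditions has a narrow optimum of 7–10 minutes, which no analogy could have supplied. Expect to lose about 15% of the diameter by 20 minutes and a third by three hours, while three minutes is too brief. Anchor fresh coverslips for eight minutes, remove the solution at once, and wash three times in PBS for five minutes each before gelation. Check whether about 20 end-on rings now match the gel factor on average, and adjust denaturation only after settling the timing.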